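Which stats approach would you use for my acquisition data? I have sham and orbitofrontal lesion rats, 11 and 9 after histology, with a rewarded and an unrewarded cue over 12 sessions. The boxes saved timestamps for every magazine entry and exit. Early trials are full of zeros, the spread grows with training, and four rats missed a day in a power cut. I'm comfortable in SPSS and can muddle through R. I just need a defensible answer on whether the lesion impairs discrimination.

I'd analyze entries, time in the magazine and latency, plus a composite. Rats differ in which measure shows their learning, and a lesion may shift that, mimicking impairment. Count only time before reward delivery.

For the composite, reverse latency (cue duration minus latency, zero without a response) and z-score each measure within rat across all trials. Take each rat's first principal component, signed toward approach, and check that it tracks that rat's clearest measure. Run a group by cue by block ANOVA in SPSS, using three-session means and Greenhouse-Geisser correction. Do likewise for latency and square-root transformed time.

For entries, a negative binomial mixed model accommodates the early zeros, growing spread and missing days. Sum entries for each rat, session and cue. In R's glmmTMB, use entries ~ group * cue * session + offset(log(cue_seconds)) + (1 + cue + session | rat), with family = nbinom2. Center session, and add a quadratic term if the curves level off. Group by cue tests discrimination at mid-training, and the three-way interaction tests whether it develops differently. Use emmeans to report the group difference in rewarded to unrewarded rate ratios with its confidence interval, since with 20 rats a nonsignificant result won't establish intact learning.

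Check residuals with DHARMa, adding zero inflation only if needed. If convergence fails, drop the random-effect correlations first. Keep the four power-cut rats, numbering sessions by training actually received.

A deficit that persists in the composite supports impairment, while one confined to a raw measure suggests altered response style. The composite's false-positive rate is uncertain, so report all four. Plot pre-cue responding too, because lesions can alter general activity. Choose your primary analysis before comparing groups.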